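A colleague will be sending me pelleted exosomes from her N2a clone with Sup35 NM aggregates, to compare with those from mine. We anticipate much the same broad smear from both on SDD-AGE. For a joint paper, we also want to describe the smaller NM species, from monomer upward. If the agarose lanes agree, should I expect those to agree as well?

Don't count on it. Even with matching SDD-AGE lanes, cross-linking can show mostly monomer and small oligomers in one preparation and larger multimers in the other. The agarose match won't predict whether yours will.

To find out, match the samples for NM and keep detergent out. Combine 10 µL of exosomes with 5 µL of 0.015% glutaraldehyde (0.005% final), hold at 37°C for 15 minutes, and stop with 1 µL of 1 M Tris-HCl, pH 8. Blot after SDS-PAGE for a qualitative comparison.

Treat exosomes from soluble-only cells identically. Expect a diffuse smear from them, which a lysate of those cells would miss.

Such differences in NM are probably at least partly real, since a filter trap without cross-linker points the same way, but uneven cross-linking or packing could contribute. Repeat with total protein equalized by NM-free vesicles, at 0.005% and a dose on either side. Also cross-link sonicated aliquots, in which the distinct NM bands should survive. Describe the clones as differing in assembly state if the contrast persists through both checks.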